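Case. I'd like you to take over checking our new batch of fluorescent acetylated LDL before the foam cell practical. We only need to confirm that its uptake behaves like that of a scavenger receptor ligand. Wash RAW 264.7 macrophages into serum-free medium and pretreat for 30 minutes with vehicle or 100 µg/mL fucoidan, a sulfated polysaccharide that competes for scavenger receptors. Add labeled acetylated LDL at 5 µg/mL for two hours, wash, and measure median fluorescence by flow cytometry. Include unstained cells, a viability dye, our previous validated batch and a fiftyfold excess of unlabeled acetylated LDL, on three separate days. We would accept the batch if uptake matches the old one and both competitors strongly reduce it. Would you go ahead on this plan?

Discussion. Your question is whether the new batch behaves like a scavenger receptor ligand well enough for a practical, so I looked for ways a bad batch could pass or a good one fail.

Free dye or dye transferring into membranes could make the cells bright without receptor uptake. That signal would resist competition by unlabeled acetylated LDL, however, so your acceptance rule would catch it. Poorly acetylated material might enter through the ordinary LDL receptor, but it would be unlikely both to match the old batch and to be strongly displaced by acetylated competitor. Substantial aggregation should likewise show up as altered uptake or weaker competition.

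Fucoidan is not specific to a single receptor, which would matter if you wanted to name the receptor responsible. You only need the general class, and the unlabeled ligand provides independent support. Fucoidan could also affect the macrophages themselves, but exposure is short, and the viability dye guards against mistaking cell death for inhibition.

Flow cytometry does not distinguish surface-bound from internalized ligand. From general knowledge of these cells, though, RAW 264.7 macrophages internalize acetylated LDL readily, so after two hours at normal culture temperature and a wash, most of the signal should be inside. A preparation that binds specifically and matches the validated batch is very unlikely to fail only at internalization, so a separate test would not change the decision.

Finally, a good batch might differ in brightness because it carries a different amount of dye. The side-by-side comparison would reveal that difference, which you would want to know about before teaching with it anyway. Unstained cells establish the background, serum-free medium removes competing lipoproteins, and three separate days show whether the agreement is reproducible. The ligand and competitor concentrations are conventional and should give a clear separation.

None of these concerns survives the controls you already have, and I am confident the design answers your question. Yes, I would go ahead exactly as written and accept the batch on your stated criteria.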